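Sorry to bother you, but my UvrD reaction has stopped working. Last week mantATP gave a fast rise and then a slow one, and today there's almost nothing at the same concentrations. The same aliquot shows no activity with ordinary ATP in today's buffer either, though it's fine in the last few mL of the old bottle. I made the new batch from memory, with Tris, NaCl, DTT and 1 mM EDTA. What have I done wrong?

It looks as though you left out the magnesium, which is easily done. UvrD needs it to hydrolyze ATP, and your 1 mM EDTA will mop up any traces. The enzyme is fine, since it works in the old buffer.

Add magnesium chloride to 5 mM in a little of the new batch (5 µL of 1 M stock per mL) and repeat the ordinary ATP assay. If activity returns, remake the buffer from the written recipe so that free magnesium matches last week's runs, checking whether the EDTA belongs there at all. Use it in both syringes.

If that doesn't restore it, compare the pH and conductivity of the two batches, as too much salt also inhibits UvrD. Save those last few mL as your positive control.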